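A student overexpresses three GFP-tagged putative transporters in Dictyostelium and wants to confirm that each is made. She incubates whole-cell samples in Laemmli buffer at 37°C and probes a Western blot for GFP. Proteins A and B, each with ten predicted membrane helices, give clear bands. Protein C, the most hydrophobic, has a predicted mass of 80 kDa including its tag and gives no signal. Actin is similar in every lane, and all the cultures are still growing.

**Question 1. Can she report that C is not expressed?**

No. She should write "unconfirmed" until she has tried room temperature. People choose 37°C to spare membrane proteins from boiling, yet it can still make a very hydrophobic one undetectable. Actin shows only that lysate was loaded and transferred, while A and B show only that those two proteins tolerate the treatment. Each protein needs its own choice of temperature, so an unwarmed aliquot should have been on her original blot.

**Question 2. What exactly should she do next?**

She needs a fresh, washed pellet, because any aggregates in the old sample may never dissolve. She digests it with DNase I before adding SDS, to prevent a viscous lysate. Next she adds the same volume of room-temperature 2× Laemmli buffer, bringing SDS to 2% and β-mercaptoethanol to 5%.

She separates this into two aliquots straight away and leaves them for about 45 minutes, one at room temperature and one at 37°C. Untagged amoebae get identical handling. She loads equal amounts in adjacent wells, records a long exposure and keeps the condition with the clearest specific signal. With room for just one condition, she should run room temperature.

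**Question 3. How should she interpret the possible outcomes?**

A specific band found only without warming means C is expressed and the earlier preparation concealed it. It would not prove aggregation, or that cooler is always better. Such rescues are thinly documented, and their frequency is unknown.

A band around 60–64 kDa could be intact C, since membrane proteins can migrate 20–25% below prediction. One at twice the expected mass could be a dimer, which is supported if heating another aliquot to 80–85°C removes it but leaves the monomer.

Only if room temperature also yields nothing should she turn to immunofluorescence, alternative extraction or transfer conditions, and verification of the construct and its transcript.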